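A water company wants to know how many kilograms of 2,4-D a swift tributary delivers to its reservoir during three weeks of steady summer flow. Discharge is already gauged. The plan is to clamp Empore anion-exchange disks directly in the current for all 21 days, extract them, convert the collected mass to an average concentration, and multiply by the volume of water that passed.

A hasty estimate would probably understate the load, if the disks could be processed at all. To see why, let an intact disk clear Rs litres daily from water at concentration C, while releasing herbicide in proportion to its stored mass M:

dM/dt = Rs × C − kM.

For steady C, this gives M = M∞(1 − exp(−kt)), where M∞ = Rs × C/k. Only early on does C ≈ M/(Rs × t).

All of this assumes the disk stays whole. In fast water, bare disks can begin deteriorating after about seven days, so they suit only one-to-four-day screening. That lifetime is thinly documented, and exposing spares will check it locally.

Therefore, fit 0.2 µm polyethersulfone membranes and calibrate the covered samplers at measured concentrations. Fit k, regress mass on time up to ln(2)/k, and divide the slope by mean concentration to obtain Rs. Even with covers, this half-time can be six days for some herbicides. Divide the three weeks into deployments within the 2,4-D half-time, then sum each period's concentration multiplied by its water volume.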